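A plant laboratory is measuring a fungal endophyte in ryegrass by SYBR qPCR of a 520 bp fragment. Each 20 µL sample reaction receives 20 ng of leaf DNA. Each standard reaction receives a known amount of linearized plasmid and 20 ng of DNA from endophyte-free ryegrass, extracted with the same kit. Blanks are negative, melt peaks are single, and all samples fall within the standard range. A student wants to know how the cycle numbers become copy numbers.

A well starting with N copies contains N × (1 + E)^c copies after c exponential cycles, where E is the fractional efficiency. It crosses the threshold upon reaching some amount T, so:

Cq = (log10 T − log10 N) / log10(1 + E).

If all wells share E and T, this is a straight line, Cq = b + m × log10 N, which the standards define.

Sharing E is the assumption that matters. With long SYBR amplicons, it can fail when standards contain almost no total DNA while samples contain plenty. The standards then cross late, and sample estimates come out too high. That situation calls for non-target DNA throughout the master mix.

Here, however, standards and samples both contain 20 ng of ryegrass DNA, or 1 ng/µL. No standard is short of DNA, and the backgrounds match, so extra carrier is unnecessary.

Proceed with the ordinary standard curve. Regress Cq on log10 copies, calculate N = 10^((Cq − b)/m) for each sample, and divide by 20 to report copies per nanogram of leaf DNA.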